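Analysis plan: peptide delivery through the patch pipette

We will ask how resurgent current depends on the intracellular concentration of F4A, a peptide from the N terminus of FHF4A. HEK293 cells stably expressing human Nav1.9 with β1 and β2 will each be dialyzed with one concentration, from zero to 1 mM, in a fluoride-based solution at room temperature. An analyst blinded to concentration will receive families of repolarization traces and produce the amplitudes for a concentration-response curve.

The primary outcome will be the early hump after repolarization. We will not use the overall maximum after the tail, because Nav1.9 in this system also carries a slow, sustained current that needs no peptide. Counting it could create a response at zero concentration and conceal small responses at low concentrations.

Cells will be held at −120 mV, pulsed to +30 mV for 20 ms and returned for 1 s to voltages between +10 and −100 mV. We will also record each cell's peak transient current at −30 mV. Linear leak, estimated where channels are closed, will be subtracted because it is already present during the hump.

Peptide-free cells will be the negative control, and 1 mM F4A, which induces Nav1.9 resurgence, will be the positive control. Before coding the files, we will overlay normalized traces from these groups to locate the hump, looking first near −85 mV, where it is largest. We will then fix an interval starting 4 ms into repolarization and ending before slow current develops. The analyst will calculate:

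Resurgence (%) = 100 × largest inward current in the interval ÷ peak transient current at −30 mV.

The secondary outcome will be the current after 990 ms. It will never be subtracted from the primary outcome, since it develops later and its removal would understate resurgence. We will describe it as probable window current, while allowing that it may be a distinct persistent gating mode.

Is this procedure certain to recover the true amplitude? No. It separates the two currents in time, but resurgence can peak before 4 ms, so avoiding the tail may cost us the top of the hump. Nor has this timing been shown to be better than alternatives. We accept it as a workable convention, and will apply the same interval at every concentration and build the curve from the early values alone.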